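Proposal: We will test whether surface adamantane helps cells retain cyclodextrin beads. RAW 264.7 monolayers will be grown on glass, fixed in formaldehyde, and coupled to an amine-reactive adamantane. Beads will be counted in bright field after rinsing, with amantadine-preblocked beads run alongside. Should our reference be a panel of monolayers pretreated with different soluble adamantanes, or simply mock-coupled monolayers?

Review: Autofluorescence, the usual objection, is irrelevant to bright-field counting. I paused instead over comparing tagged with untagged cells, because a tag can provoke the behaviour under test. Bafilomycin, used to measure cellular recycling, itself raises a signal that initiates recycling.

Likewise, live RAW 264.7 cells fed an adamantane sugar gain CD11b, CD86 and F-actin without meeting cyclodextrin, probably in response to the adamantane. Their extra stickiness can be mistaken for recognition, which is why such work needs tag-only and sugar-only controls.

That response, however, requires a living cell. Yours are fixed before they encounter the tag, and can neither make receptors nor assemble actin. The panel would control for something that cannot occur. Use the mock-coupled monolayers and proceed.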